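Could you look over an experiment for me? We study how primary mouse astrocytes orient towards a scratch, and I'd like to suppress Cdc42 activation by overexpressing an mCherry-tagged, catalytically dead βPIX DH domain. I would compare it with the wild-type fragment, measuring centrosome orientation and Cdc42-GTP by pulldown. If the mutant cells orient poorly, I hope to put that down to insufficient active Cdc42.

Add cultures expressing only mCherry. A mutant can read lower than wild-type while both sit above baseline. In PC12 cells, dead βPIX DH actually increases active Cdc42, likely by loosening myosin II's hold on the cells' own exchange factors. That increase isn't established in astrocytes, and results vary from lab to lab, so I would proceed as follows.

1. Transfect mCherry, wild-type and mutant in parallel, then scratch and lyse them on one schedule.
2. Express Cdc42-GTP relative to total Cdc42, and compare each fragment with mCherry in repeated preparations. A consistent difference either way rules out treating the mutant as inert.
3. Check whether native βPIX loses myosin. One way is to capture it with an antibody against a region outside DH and probe for βPIX and myosin IIB. Less myosin per captured βPIX than in mCherry cultures indicates reduced association.
4. Score centrosome orientation against mCherry too.

If the mutant lowers active Cdc42, use it as your inhibitor. Otherwise, drop the claim that its phenotype reflects Cdc42 suppression.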